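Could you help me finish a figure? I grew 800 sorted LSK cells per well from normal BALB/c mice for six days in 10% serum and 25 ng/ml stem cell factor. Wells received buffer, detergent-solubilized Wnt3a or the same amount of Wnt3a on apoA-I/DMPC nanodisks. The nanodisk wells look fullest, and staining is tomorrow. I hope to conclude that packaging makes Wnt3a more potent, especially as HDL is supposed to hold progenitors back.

That conclusion needs a repeat with empty disks, because the packaging may supply some of the growth. In cultures like yours, expect disks alone to lift both total and LSK counts above buffer. The suppression you mention largely concerns mutant or fat-fed mice and LDL-stimulated cells.

Run your three arms beside an empty-disk arm with identical lipid composition, lipid and apoA-I doses, and feeding times. Include a detergent-matched control for soluble Wnt3a. Record viable totals, and multiply each by its LSK fraction to get LSK number.

For both counts, empty divided by buffer measures the carrier's contribution, while loaded divided by empty measures what Wnt3a adds. Compare that second ratio with soluble Wnt3a divided by its own control, pairing values within independent experiments.

A β-catenin blot cannot replace the new arm, since disks can expand these cells without visibly stabilizing the protein. The effect has not been widely replicated, so check several empty-disk doses over the full six days. Label the figure as LSK expansion unless you also transplant.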